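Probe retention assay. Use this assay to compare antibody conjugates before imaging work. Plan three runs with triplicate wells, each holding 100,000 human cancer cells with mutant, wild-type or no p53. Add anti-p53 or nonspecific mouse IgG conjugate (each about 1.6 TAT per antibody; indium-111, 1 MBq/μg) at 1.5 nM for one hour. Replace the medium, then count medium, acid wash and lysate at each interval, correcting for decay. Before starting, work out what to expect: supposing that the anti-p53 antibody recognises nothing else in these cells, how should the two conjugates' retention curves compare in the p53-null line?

With no p53 and no cross-reaction, neither antibody has anything specific to hold it, so I need to ask whether another component could separate them. TAT drives uptake, but it can also damage membranes. That generally takes micromolar concentrations, and here I have only about 2.4 nM. Indium-111 emits Auger electrons, but 1.5 nM IgG is roughly 0.23 μg/mL, or 0.23 MBq/mL. With one hour's exposure and only a small fraction internalised, I doubt that enough cells would die to distort retention, and both conjugates deliver similar doses anyway.

I also wonder about counts landing in the wrong fraction. TAT sticks to plastic and cell surfaces, changing the medium removes loose cells, and acid stripping can be incomplete, adding surface counts to the lysate. Chelated indium also lingers in lysosomes after the antibody is degraded. These effects alter apparent retention, but with matched TAT loading, labelling and handling, they should act about equally on both conjugates.

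I therefore expect the two curves to overlap within experimental error in the p53-null line, probably with an early fall followed by a slower decline. That shared curve represents nonspecific retention.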